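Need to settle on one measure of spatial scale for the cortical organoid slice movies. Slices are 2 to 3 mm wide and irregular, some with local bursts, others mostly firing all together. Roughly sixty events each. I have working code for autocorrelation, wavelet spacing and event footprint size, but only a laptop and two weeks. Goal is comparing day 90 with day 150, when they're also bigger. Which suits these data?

Use autocorrelation, taking the distance at which it falls to half as your measure. It needs no repeating pattern and runs easily on a laptop. Wavelets need several repeats but return a plausible spacing even without any. With global firing they may fit the slice outline, so growth could pass for a spacing change. Footprints of global events just measure the slice.

- Compute the autocorrelation on each event's peak ΔF/F image, normalizing by valid pixel pairs, and take the median per slice.
- Use the same window size at both ages, perhaps 1.5 mm, because larger fields inflate the estimate.
- Analyze local and global events separately and report their proportions, since mean subtraction leaves global events with only residual structure.

First crop a few day 150 slices to day 90 outlines to see how much size alone matters. Treat organoids as your replicates, and if local events are scarce, compare the global fraction instead.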